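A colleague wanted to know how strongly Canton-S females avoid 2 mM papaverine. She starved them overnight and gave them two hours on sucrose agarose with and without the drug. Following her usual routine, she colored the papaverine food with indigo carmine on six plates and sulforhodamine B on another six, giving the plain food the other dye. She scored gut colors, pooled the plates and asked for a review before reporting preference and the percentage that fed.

The pooled figures should not be reported. Exchanging dyes cancels dye preference only if both remain visible, and papaverine can make indigo carmine harder to see as time passes. On her blue papaverine plates, some drug feeders may have been counted as empty and some mixed feeders as having eaten only plain food. This inflates avoidance and lowers the percentage that fed. Pooling leaves about half of that bias, and relabeling empty flies cannot recover the mixed feeders.

She should analyze only the six plates with red papaverine. For each, preference is (red − blue)/(red + blue + purple), with negative values indicating avoidance. Participation is colored flies over all flies and must reach 50%. She also needs plates of red sucrose against blue sucrose to measure dye preference.

Any further test plates should have 0.5 mg/mL sulforhodamine B with the drug and 0.25 mg/mL indigo carmine without it, alternating only their positions. The fading has not been quantified, but she can look for it by holding blue food with and without papaverine for her full storage and assay time.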